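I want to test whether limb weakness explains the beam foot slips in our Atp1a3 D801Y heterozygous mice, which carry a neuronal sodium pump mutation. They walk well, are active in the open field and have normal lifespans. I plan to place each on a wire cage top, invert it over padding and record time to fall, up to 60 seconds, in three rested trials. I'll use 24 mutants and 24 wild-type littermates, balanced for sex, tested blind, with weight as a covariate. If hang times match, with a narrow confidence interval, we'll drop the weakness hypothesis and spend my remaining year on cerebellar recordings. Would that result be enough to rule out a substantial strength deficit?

The inference requires that a substantial loss of strength would shorten the recorded hang time. Littermates, sex balance and blinding address background and observer bias, the covariate addresses body weight, and rest limits fatigue between trials. Poor coordination or dystonia could make a strong mutant fall early, but that would complicate a difference, whereas the decision here rests on a match.

The remaining issue is whether weak mice could produce a match. Hanging requires only enough force to support body weight, and healthy adult mice can commonly do so for well over a minute. Mutants that walk well and are normally active could plausibly last 60 seconds despite having lost considerable reserve.

Suppose, for illustration, that wild types could hang for 240 seconds and mutants for 90. Both would be scored as 60. The difference would be zero and the confidence interval extremely narrow, because the cutoff had removed the variation. Neither 24 mice per group nor adjustment for weight could recover the missing information. This ceiling has not been measured in these animals, but it is a likely route to exactly the result that would end the weakness hypothesis.

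A longer cutoff would help, although hang time would still mix strength with endurance, motivation and technique. Mice can also compensate with their forelimbs or hook their limbs over the wire, concealing hindlimb weakness that could cause beam slips. A force measurement avoids the time ceiling and addresses strength more directly, at a cost of days against a year of recordings.

Matching 60-second hang times would therefore not rule out a substantial deficit. The decision should rest instead on forelimb and hindlimb grip force, measured with a meter in the same cohort under the same blinding and weight adjustment, with the smallest meaningful deficit specified beforehand. If the confidence intervals exclude that deficit, moving on to cerebellar recordings is justified.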